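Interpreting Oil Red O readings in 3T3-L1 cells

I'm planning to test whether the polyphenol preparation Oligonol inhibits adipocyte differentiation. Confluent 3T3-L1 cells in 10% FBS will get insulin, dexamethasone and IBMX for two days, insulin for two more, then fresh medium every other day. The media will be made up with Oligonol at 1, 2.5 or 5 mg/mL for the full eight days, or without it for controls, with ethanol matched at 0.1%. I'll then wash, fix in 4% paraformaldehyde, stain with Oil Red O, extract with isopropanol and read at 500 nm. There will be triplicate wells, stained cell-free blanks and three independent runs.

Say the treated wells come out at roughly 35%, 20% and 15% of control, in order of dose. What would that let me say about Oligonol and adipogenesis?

Extracted Oil Red O measures the total neutral lipid left in a well, so it depends on both how many cells remain and how much each has stored. A well that has lost its cells reads low, just as an undifferentiated one does.

Could cell loss explain your numbers? At these doses, it easily could. Polyphenol preparations are usually applied at roughly tens of µg/mL, and you would be giving 1,000 to 5,000 µg/mL for eight days. That is millimolar in catechin units, enough to generate peroxide in the medium and bind proteins and membranes extensively. I would expect substantial death, with detached cells disappearing in the washes. Matched ethanol, blanks and repeat runs would not reveal this.

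So readings of 35%, 20% and 15% would show less lipid per well, probably through toxicity, and would not establish inhibited adipogenesis. Try roughly 1 to 100 µg/mL, counting viable cells in parallel wells on days 2 and 8. Avoid MTT, which polyphenols reduce directly. Lower lipid per cell and lower PPARγ at doses that spare the monolayer would support your claim.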